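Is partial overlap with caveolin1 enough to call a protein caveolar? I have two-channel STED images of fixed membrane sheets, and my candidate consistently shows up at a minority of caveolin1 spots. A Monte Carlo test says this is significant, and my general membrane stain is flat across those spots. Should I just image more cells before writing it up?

**Best answer:** More cells will sharpen the percentage without explaining it. A true partner of some caveolae and a protein belonging to clathrin coats can each cover around a fifth of your spots. That happens because the two structures are often neighbors, close enough for their signals to merge in STED. Your simulation discards this relationship, and your membrane stain cannot reveal it.

Repeat the experiment with three labels per sample: candidate, caveolin1, and clathrin heavy chain. Go spot by spot and compute occupancy, which is the number of caveolae with above-background candidate within about 75 nm of the center, divided by the number examined. Do this separately for caveolae beside clathrin and those more than roughly 100–150 nm from its edge. That distance is only a sensible starting guess, so check others.

Calibrate by substituting cavin1, which is caveolar, and dynamin2, which associates with clathrin. You have a case if the signal tracks caveolae away from clathrin and beats both dynamin2 and chance. If it doesn't, withhold the claim, although fixed sheets can miss brief or easily washed-away binding.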